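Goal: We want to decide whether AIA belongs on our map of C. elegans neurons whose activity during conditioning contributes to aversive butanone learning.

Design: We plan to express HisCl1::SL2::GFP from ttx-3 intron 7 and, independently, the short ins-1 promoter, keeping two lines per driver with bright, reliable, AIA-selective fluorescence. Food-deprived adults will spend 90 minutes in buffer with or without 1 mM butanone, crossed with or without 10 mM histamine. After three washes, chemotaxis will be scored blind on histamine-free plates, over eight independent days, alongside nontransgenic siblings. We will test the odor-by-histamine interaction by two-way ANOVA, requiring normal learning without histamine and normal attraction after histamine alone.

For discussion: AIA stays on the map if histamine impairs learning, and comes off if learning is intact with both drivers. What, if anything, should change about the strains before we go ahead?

Our rule treats intact learning as evidence that AIA contributes nothing, but these strains test whether the animal can learn without it. Those claims can come apart, so we should ask how far each outcome would take us.

An impairment would be fairly convincing. Two drivers with two lines each make an array artifact or shared stray expression unlikely. Nontransgenic siblings cover effects of histamine itself, and normal learning without histamine covers harm from the transgene. Lingering silencing could disturb chemotaxis, but the washes and the requirement for normal attraction after histamine alone address that. We see no reason to replace the promoters.

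Intact learning is harder to read. Butanone is sensed by AWC, which feeds AIY and AIB as well as AIA. AIA and AIY are both inhibited by AWC and both tend to become active when odor arrives, so either might carry enough information during conditioning when the other is silent. Ninety minutes of training could also let a weakened circuit reach the full behavioral effect. Our second driver offers no protection here, because it removes the same pair of cells and leaves the same alternative route open. We cannot be sure that this compensation happens, but the wiring makes it too plausible to remove AIA on two negative results.

Silencing the likely partner gives us a way to see a hidden contribution. If animals learn with AIY silenced but learn less when AIA is silenced too, AIA belongs on the map even though losing it alone does nothing.

We should therefore keep the planned lines and add strains expressing HisCl1 in both AIA and AIY, with matched AIY-only strains, all run through the same controls. Our one further precaution is to confirm by calcium imaging, using a red indicator alongside the GFP, that histamine suppresses AIA responses through the conditioning period, since fluorescence shows expression without proving silencing. AIA stays if silencing it impairs learning either alone or beyond the effect of silencing AIY. If neither happens, we record it as not required under the conditions tested.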